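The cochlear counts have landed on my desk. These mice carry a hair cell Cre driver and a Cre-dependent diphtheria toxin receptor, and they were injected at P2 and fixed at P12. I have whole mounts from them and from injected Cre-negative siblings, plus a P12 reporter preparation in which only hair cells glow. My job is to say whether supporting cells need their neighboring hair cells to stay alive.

I need reporter cochleae from P2, when the toxin went in. Recombination lasts, but visible fluorescence may not, so supporting cells that are dark at P12 could have carried the little receptor needed to kill them. I'll treat even dim P2 label as possible direct targeting, which would stop me from blaming their loss on missing hair cells without separate lesions. I'll also stain for dying cells every day until P12, because a delayed burst could clear before fixation. I don't know this line's timing, so I must measure it.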